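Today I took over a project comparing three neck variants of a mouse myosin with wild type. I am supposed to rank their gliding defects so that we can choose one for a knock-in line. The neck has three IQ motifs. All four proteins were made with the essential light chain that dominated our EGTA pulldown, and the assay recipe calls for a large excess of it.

My ranking could mislead us if even wild type has a partly bare neck. Washed beads retain the most persistent chain, so calmodulin might belong on two motifs without ever showing up. I'll compare pulldowns in 1 mM EGTA and 1 mM calcium against neck-deleted controls. Either way, I'll measure gliding in EGTA across 0–10 µM calmodulin, titrating essential chain both separately and alongside it. Should calmodulin help and excess essential chain hinder, I'll coexpress both, supplement only with saturating calmodulin, and rank the variants under those conditions.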